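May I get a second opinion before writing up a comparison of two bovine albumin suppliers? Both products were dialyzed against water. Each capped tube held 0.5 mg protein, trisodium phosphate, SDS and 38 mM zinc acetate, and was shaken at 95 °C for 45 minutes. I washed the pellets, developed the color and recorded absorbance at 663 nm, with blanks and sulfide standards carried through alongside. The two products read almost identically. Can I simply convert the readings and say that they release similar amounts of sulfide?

Yes, the ordinary calculation applies. I would hesitate if the protein had been heated in NaOH with ascorbate, because that additive can hold the yield well below what alkali achieves alone, and two suppressed readings would say little about the products. Your tubes contained dialyzed protein, phosphate, detergent and zinc, so that source of error is absent. The trap was present during heating, and your incubation falls within albumin's plateau. There is no reason to repeat the run or apply a correction.

Work through the data in this order.

1. Subtract the processed blank from every standard and sample.
2. Fit a line to absorbance against nanomoles of sulfide in the standards, and make sure that your samples lie within its linear range.
3. For each sample, subtract the intercept and divide by the slope to obtain nanomoles per tube. Allow for any dilution that the standards did not share.
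4. Divide by 0.5 mg to obtain µmol/g. Albumin typically gives something like 270 µmol/g, which corresponds to about 135 nmol in one of your tubes.
5. If you want sulfides per molecule, multiply the µmol/g value by 0.0665, based on a molecular mass of 66.5 kDa. The usual figure is about 18.
6. Average the independently heated tubes for each product, and give the difference with its confidence interval. You can call the products similar if that interval excludes any difference large enough to matter for your work. With only one lot from each supplier, the conclusion applies to those lots.

In the write-up, describe the quantity as alkali-labile sulfur. Albumin's disulfides can themselves produce sulfide in hot base, so agreement between the products does not establish that their polysulfide contents match. For the question you asked, you can take the readings at face value.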